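The aim of codon splitting is to make synonymous codons encode different amino acids, using separately loaded transfer RNAs. I read that natural ones can seize codons intended for laboratory transcripts, probably because their modifications make them stronger contenders.

My other reading concerned guanidine synthesis. The base tetramethylpiperidine steals a reactive intermediate from the intended secondary amine, while N-ethylmorpholine is harmless even in large excess. In neither case would knowing how much was added tell me how much it takes.

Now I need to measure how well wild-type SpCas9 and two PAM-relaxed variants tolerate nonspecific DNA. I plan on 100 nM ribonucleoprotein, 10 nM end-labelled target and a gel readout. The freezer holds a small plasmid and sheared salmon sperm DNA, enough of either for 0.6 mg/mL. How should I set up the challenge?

I too have several claimants on one limited pool, so their identity may decide the split. Cas9 is my codon or intermediate, and the added DNA is the interloper. Picking one tube and reporting tolerance per milligram could badly misstate tolerance of the other.

I couldn't deduce which is worse, but sheared genomic DNA is known to inhibit much more. At my top dose, wild-type keeps roughly the fast rate it has in plasmid while its amplitude sinks to about a fifth, and relaxed variants show nothing.

Unlike the chemist, I want the competitor there, so I'll measure each separately at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. I'll add enzyme last, sample from seconds to two hours, leave amplitudes free in the fits, and compare rates only where all three enzymes make product.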